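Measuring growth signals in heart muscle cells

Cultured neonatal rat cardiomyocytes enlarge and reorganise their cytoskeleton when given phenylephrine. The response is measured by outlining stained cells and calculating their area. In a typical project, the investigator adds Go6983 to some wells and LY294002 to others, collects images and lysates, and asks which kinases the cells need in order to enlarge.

A quick reading of two blocked responses would name two required kinases, when there might be one or none. Go6983 and LY294002 both reportedly affect L-type calcium channels, which are abundant in these cells. A drug can lower its kinase's activity while preventing enlargement by another route, reproducibly and without killing anything. The customary controls therefore miss the error.

The strongest protection is a second, chemically unrelated inhibitor for each kinase. For PI3K, use wortmannin at no more than 1 µM, renewing it during the incubation and following phospho-Akt. Persistent enlargement despite kinase suppression suggests that the first drug acted elsewhere.

Alongside these wells, block the channel with nifedipine and, separately, diltiazem. Run dose series with and without phenylephrine. Apply activators such as PMA alone, bearing in mind that they show sufficiency and that PMA does not activate atypical PKCs.

The kinases may prove to be required, but only agreement between independent perturbations establishes this. A channel explanation likewise needs knockdown and calcium entry measurements, particularly if high blocker doses were used.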